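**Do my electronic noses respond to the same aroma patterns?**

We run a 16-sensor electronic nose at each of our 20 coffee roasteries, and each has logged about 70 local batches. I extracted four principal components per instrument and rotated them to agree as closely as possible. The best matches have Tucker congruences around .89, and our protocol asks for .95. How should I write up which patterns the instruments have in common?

Don't conclude that they have none. Every separate PCA fits its own noise, and even the most favorable rotation often leaves perfectly shared components below .95. Your .89 says little against sharing.

Standardize within instruments and fit them all in one simultaneous component model. Force zero, one, two, three and then all four components to have identical loadings everywhere, leaving the rest free. Plot explained variance against that number. Components you can constrain almost for free, before the curve drops, are the ones to report, although closely similar components can also pass.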